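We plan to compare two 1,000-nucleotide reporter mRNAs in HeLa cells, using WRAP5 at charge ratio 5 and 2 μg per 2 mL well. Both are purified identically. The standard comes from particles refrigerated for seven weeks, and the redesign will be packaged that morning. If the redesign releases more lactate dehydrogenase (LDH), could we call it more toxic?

Purity is the customary suspect, but you purify both alike. Your mixtures do differ in age, and ingredients kept together can change form without changing amount. Worm RNA, for instance, fragments during slow, warm extraction, probably through lingering enzyme activity, while its yield looks fine.

Your two tubes received equal peptide, but the older probably has less of it free to damage membranes. That would count against a blameless redesign.

So you couldn't draw that conclusion. Although data are scarce, fresh WRAP5 particles at this dose cause some 20–40% of maximal LDH release, and those stored mixed for 30–90 days cause very little while expressing well. Package both mRNAs on the same day, hold them at 4 °C for a month, and compare LDH and expression on one plate. For a quicker answer, use both fresh at 1 μg per well.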